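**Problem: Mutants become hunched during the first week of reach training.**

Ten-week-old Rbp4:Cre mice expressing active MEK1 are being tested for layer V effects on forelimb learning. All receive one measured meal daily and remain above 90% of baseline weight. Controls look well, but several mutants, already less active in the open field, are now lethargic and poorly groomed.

Rbp4:Cre recombines in liver as well as cortex, so these mutants develop enlarged livers and may not survive mild rationing, whatever the scale says. Restore food now and call the veterinarian. The exact cause is uncertain, so have the liver examined in any that die. Resume only with healthy animals, fasting both genotypes for two hours, or four at most, before one daily 5-minute session. Keep chow available otherwise and monitor condition every day. The earlier inactivity may likewise be systemic and does not demonstrate layer V dysfunction.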